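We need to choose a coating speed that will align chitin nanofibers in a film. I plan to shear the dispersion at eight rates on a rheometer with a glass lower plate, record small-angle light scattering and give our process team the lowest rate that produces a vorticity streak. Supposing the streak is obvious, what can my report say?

Taking the first streak as the onset of alignment is customary, but the apparatus itself can produce streaks that come and go as the plate turns. Record a full empty-cell revolution at identical optical settings. If it shows streaks, try cleaning or a clear position, then repeat the blanks and one sample. You could then write that "streaks also occurred without sample", whereas "dust caused them" or "the fibers do not align" would overreach. Give the team a rate only when blanks are clear and the onset recurs after cleaning and reloading.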